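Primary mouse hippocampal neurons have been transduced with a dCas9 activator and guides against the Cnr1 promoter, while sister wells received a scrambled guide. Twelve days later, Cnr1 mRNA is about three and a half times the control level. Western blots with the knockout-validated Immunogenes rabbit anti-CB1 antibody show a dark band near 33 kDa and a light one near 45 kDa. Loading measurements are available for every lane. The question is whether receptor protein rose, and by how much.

Begin with how a band acquires its intensity. Within the linear range, its background-subtracted signal is proportional to the lysate loaded and the abundance of the species detected. Dividing by the loading signal removes the first factor.

Call the normalized control signals U for the upper band and L for the lower. A knockout can send both to zero, but that places no constraint on what extra transcription does. Each band therefore needs its own multiplier, giving FU and GL after activation.

With f = U/(U + L), the summed signal changes by:

(FU + GL)/(U + L) = fF + (1 − f)G.

For this antibody in activated mouse cultures, expect F to be roughly 2 to 5 and G to be close to 1. The expression reduces to **1 + f(F − 1)**.

Suppose that f is 0.1 and F is 4. The dark band reads 1.0 and the sum reads 1.3, although the light band has quadrupled. Recovering F requires measuring that band alone, which leads to this procedure:

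1. Designate the ~45 kDa band as the primary readout before quantifying.
2. Find each band's linear range with serial lysate dilutions, using different exposures if necessary. Saturation would push G toward 1 artificially.
3. Subtract background, normalize each band to loading, and divide by the control mean for that same band.
4. Report both ratios, labeled by apparent mass, since the bands' identities are unresolved.
5. Compare with mRNA for direction only. Nothing in the derivation makes F equal the transcript's fold change.
6. Corroborate the increase with another antibody or a test of receptor function.

The algebra is general, but the expected multipliers rest on limited evidence, and results from other laboratories are mixed. Check which band responds in a pilot, then confirm it in independent cultures.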